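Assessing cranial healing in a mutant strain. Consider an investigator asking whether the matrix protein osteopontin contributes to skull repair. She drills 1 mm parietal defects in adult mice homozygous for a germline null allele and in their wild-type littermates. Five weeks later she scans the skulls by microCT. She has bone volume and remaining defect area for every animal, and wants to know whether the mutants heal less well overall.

The standard analysis compares total microCT bone volume and closure, and its weakness is that it pools all the sites of repair. That matters when a deletion misses a major contributor, as SMA-CreERT2 largely misses the dural surface. A germline null, however, lacks the gene in every tissue, so no untargeted compartment dilutes the result. The standard analysis is appropriate here. She should use an identical region and threshold for all skulls, compare genotypes with each mouse as one observation, and report the differences with confidence intervals.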